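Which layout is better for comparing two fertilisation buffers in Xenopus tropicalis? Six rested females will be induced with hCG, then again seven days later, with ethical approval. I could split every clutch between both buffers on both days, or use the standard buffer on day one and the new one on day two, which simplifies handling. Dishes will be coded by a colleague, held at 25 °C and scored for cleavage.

Best answer. Scoring bias is the usual objection to a comparison like this, but your coded dishes deal with it.

Look instead at the order of collection. In the second layout, one condition gets only first-harvest material and the other gets only material from recently harvested donors. Equal quantities from identical donors feel like a perfect match, but quantity doesn't certify quality, and any change between harvests becomes inseparable from the treatment.

The new buffer would receive all the second clutches. If those fertilise less well, an equally good buffer will look worse, and a real improvement could vanish.

There is reason to suspect that direction. In Xenopus laevis, rested females re-induced after a week produce about as many eggs as before, yet the sensible planning value for cleavage is around two-thirds of the first week's. The cause is unknown, the fall is less well established than the unchanged egg number, and neither can be assumed for tropicalis.

Split every clutch, then. Put about 200 eggs in each buffer with sperm from the same preparation, and compare buffers within female and day. If you also need a set number of embryos, provisionally allow 1.5 times the eggs on day two. Record clutch sizes, and add rested females to that day's standard-buffer dishes using the same sperm. Over several cycles, that should show whether your re-induced frogs keep their yield but lose fertilisability.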